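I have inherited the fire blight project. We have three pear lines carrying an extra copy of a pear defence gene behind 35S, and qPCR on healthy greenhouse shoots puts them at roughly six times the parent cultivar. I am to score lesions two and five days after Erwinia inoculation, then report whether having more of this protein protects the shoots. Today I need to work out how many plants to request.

My report will concern diseased shoots, but that sixfold figure describes healthy ones. In Pseudomonas-infiltrated leaves, 35S output can drop, persist or climb within about a day, and nobody knows why labs disagree. It can decline in Erwinia-infected pear too, though the evidence is limited, so I must test our lines. The parent might also induce its own copy enough to close the transcript gap.

I therefore need plants for an untreated baseline, plus mock and infected sets on both scoring days, covering the parent and all three lines. I will harvest the very tissue I score and measure RNA and protein. The assays must detect native and introduced products together, with references I have shown to be stable in blighted tissue.

For each day, infected transgenic divided by mock transgenic tells me how much expression remains. Infected transgenic divided by infected parent tells me whether there is any excess, and my conclusion rests on that. If the extra protein has gone, equal lesions cannot show that it is useless.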